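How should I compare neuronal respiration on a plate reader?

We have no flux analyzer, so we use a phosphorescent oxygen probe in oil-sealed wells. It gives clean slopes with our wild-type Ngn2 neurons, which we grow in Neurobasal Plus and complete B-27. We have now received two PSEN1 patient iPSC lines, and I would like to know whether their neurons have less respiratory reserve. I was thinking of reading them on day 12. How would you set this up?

The biggest decision comes before the plate reader: make B-27 minus antioxidants your primary condition from day 5. The complete supplement supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion the mutants enough to hide lost reserve from any instrument.

1. Give doxycycline for five days. Co-inducing miR-9/9* and miR-124 speeds maturation, but avoid constructs carrying the protective protein Bcl-xL.

2. On day 5, stop doxycycline and transfer all lines to Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days, keeping comparison wells on complete B-27.

3. Read on days 12 and 20 in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. The gap can show by day 12 with the microRNAs, but may need until day 20 with Ngn2 alone.

4. Since oil makes sequential additions awkward, treat matched wells before sealing. Use vehicle, 1 µM oligomycin, oligomycin plus FCCP titrated around 0.5 µM, and 0.5 µM rotenone and antimycin A. Confirm these doses in your format.

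5. Convert the signals to oxygen consumption per cell. Subtract the rotenone/antimycin rate from both the FCCP and vehicle rates, then divide the first result by the second to get spare capacity.

6. Use nuclear counts and maturation markers to rule out cell loss or slow differentiation, and score the CellROX-positive fraction for corroboration. If controls suffer, shorten the withdrawal equally for every line.

Results vary between labs, and the antioxidant explanation is unproven, so pilot both media to see whether your reader resolves a difference. Describe any deficit as vulnerability under reduced antioxidant support, since ascorbate is still present.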